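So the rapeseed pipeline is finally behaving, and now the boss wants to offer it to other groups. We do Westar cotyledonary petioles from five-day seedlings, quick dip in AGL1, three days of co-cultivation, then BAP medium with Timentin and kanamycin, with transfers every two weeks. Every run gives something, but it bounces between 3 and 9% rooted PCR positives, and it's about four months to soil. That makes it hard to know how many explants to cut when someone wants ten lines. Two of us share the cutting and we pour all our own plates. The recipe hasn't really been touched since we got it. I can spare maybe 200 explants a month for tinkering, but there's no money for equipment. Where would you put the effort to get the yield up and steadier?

I'd put the effort into consistent explants first, then silver nitrate. Your 3 to 9% is respectable, and some of the bounce is sampling: a true 6% readily gives three to nine positives per 100 explants.

- Standardise the cutting. The regenerating cells sit at the petiole base, so cut close while excluding the meristem. Use one seed lot, compare four- and five-day seedlings, and log results by cutter.
- Try 3 mg/L silver nitrate in the selection medium, added after autoclaving, with micropore tape. Both reduce ethylene problems cheaply.
- Fix the inoculum at one density, starting around OD600 0.2 with 100 µM acetosyringone, and co-cultivate at about 22°C.
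- Count green shoots, rooted shoots and PCR positives separately. Many escapes call for more kanamycin, few shoots for a week's delay in selection, and poor rooting for half-strength MS with 1 mg/L IBA.

Test one change monthly, 100 explants against 100 controls, split across both cutters. Score green shoots at six weeks and repeat promising changes, since one trial will only reveal large effects. Production runs can supply the cutter comparison for free.

If shoots stay scarce, try a little NAA on infected explants, or 50 µM tenoxicam, which dampens plant defences, in the germination medium only, against a solvent control. Both can help Chinese cabbage regenerate after infection, but may not carry over to Westar.

For ten lines, cut 500 explants across two or three runs, which gives better than 90% odds even at 3%. Count only one line per explant, and quote five to six months to allow for a top-up run.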